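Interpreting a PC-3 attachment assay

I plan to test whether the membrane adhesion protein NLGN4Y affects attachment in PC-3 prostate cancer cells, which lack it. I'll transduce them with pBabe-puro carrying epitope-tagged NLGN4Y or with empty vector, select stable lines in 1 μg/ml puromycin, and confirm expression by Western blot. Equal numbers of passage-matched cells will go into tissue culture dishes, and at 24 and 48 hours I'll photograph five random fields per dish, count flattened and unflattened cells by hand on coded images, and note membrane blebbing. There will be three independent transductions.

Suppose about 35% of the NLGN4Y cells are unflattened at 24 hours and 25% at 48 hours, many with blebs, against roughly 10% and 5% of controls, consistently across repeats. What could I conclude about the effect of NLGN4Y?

Rounded, blebbing cells can be alive and slow to spread, or they can be apoptotic. For death to explain this result, an extra fifth to quarter of the population would have to be visibly dying at both time points. Since apoptotic cells usually fragment or detach within hours, that would imply heavy continuing losses, abundant debris and lines that were hard to expand. This is unlikely in stable cultures that have survived selection and passage while retaining expression. Living cells commonly bleb when cortical contraction outweighs spreading, and the fall from 35% to 25% is compatible with gradual flattening. Annexin V staining or a short time-lapse could measure any smaller contribution from death.

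Transduction or selection could also alter morphology, but the matched empty-vector lines and agreement across three independent transductions make that a poor explanation for so large a difference.

The reasonable conclusion is that NLGN4Y expression impairs or delays PC-3 spreading on tissue culture plastic and is accompanied by membrane blebbing, consistent with altered attachment or cytoskeletal regulation. The assay scores shape, so it does not itself measure adhesion strength or identify the pathway involved.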